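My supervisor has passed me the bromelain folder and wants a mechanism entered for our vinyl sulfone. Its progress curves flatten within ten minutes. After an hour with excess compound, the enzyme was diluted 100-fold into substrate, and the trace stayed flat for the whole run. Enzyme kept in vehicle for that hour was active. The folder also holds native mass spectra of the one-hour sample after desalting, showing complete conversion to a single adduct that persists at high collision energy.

Do I need an overnight incubation? I would if activity had returned, because a Michael acceptor can block an enzyme within minutes while needing hours to attach for good. Comparing 1 and 12 hours against equally aged controls would then guard against a false verdict of reversibility.

Here, though, nothing came back after one hour, and the sturdy adduct shows that the chemistry had already finished. Waiting longer would not change my reading. I will divide the final treated rate by the vehicle rate as usual and enter "irreversible on the assay timescale after a one-hour preincubation".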